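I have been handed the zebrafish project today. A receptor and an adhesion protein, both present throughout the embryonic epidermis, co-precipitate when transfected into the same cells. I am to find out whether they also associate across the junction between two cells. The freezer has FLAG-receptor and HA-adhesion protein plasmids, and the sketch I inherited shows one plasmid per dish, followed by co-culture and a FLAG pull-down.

Above all, I need a co-culture in which the receptor cells carry the adhesion protein too. Epidermal cells have both, and the receptor might grip a neighbour's copy only when it has one alongside it. If so, the sketched experiment would come out blank however often I repeated it.

I must tell the copies apart, so I will make a Myc version, tagging the cytoplasmic tail clear of binding motifs. Myc goes in with the receptor, and HA goes only into neighbours. HA is my answer, since Myc could come down without crossing any junction.

I will run the inherited mix alongside, plus controls omitting either receptor or HA. I will combine cells a day after transfection and lyse two days later. I also need separately grown populations pooled after lysis, to catch binding in the tube.

HA divided by recovered FLAG must exceed the pooled and no-HA samples, with the no-receptor lane clean. Nobody knows how common this requirement is, but comparing mixes with and without Myc will test it for our pair.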